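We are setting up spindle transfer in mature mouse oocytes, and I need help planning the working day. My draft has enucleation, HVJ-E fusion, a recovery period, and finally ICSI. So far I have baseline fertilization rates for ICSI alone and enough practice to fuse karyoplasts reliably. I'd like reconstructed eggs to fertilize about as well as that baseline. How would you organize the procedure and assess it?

Move ICSI to the beginning. Aspiration and fusion can activate an oocyte even when you use HVJ-E, and your recovery period would give it time to reach anaphase with no sperm inside.

Take only as many eggs as you can finish without stopping. Inject each recipient well clear of its spindle, then go directly into cytochalasin B at 1.2 µg/mL for 5–10 minutes. Take out the resident spindle and pick up the donor's with minimal cytoplasm. Give half that karyoplast 40–60 seconds in HVJ-E, slip it under the zona, and maintain membrane contact for 3–5 minutes. Once it fuses, wash thoroughly so the second polar body can emerge, and culture.

Score the fraction of all reconstructed eggs that have two pronuclei plus a second polar body, alongside same-day ICSI controls.

The supporting evidence is from one laboratory, findings elsewhere are mixed, and younger eggs may gain less. Test both schedules within sessions, with roughly 80 age-matched oocytes each. Stain some transfer-first eggs for tubulin and DNA just before injection to see whether they have left metaphase.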